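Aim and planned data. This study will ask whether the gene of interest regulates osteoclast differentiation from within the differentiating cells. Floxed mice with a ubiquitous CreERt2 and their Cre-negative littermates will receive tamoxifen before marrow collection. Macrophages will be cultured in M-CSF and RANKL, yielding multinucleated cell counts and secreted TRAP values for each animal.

Because these outcomes could reflect changes preceding harvest, we will estimate a second contrast using macrophages from tamoxifen-naive littermates, with deletion induced and verified in culture before RANKL. For each route, the effect will be the Cre-positive mean minus the identically treated Cre-negative mean.

Matching effects will be taken as support for cell autonomy. An effect restricted to deletion in vivo will be reported as no detectable role from macrophages onward, prompting mixed marrow chimeras to examine earlier action. Should the second contrast be unavailable, conclusions will address osteoclast-forming capacity only.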